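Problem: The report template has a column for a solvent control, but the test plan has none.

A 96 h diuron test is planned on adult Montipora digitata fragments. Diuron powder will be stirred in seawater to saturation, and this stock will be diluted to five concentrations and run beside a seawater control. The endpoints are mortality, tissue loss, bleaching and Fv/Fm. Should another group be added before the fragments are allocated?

Diagnosis: A solvent control is needed when a carrier enters the test water. It then deserves close attention, because dimethylformamide causes at least one clone of this coral to eject mesenterial filaments while the four listed endpoints look normal. Such a test needs ejection scored in both solvent and seawater controls.

Here the stock contains only diuron and seawater. The fragments never meet a carrier, and the seawater control already matches the treatments in everything except diuron. An added solvent group would answer no question about this test.

Procedure:

1. Add diuron to seawater at 50 mg/L, which is more than will dissolve. Stir for at least 48 h at 26.5 ± 1.5 °C.

2. Stop stirring and leave the mixture for at least 1 h. Draw the stock from the central 80%, avoiding the surface and the bottom.

3. Prepare the five concentrations with the same seawater that the control receives. Undiluted stock is the highest exposure available.

4. Assign fragments to vessels at random, and keep light, temperature and handling alike across groups.

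5. Renew all solutions, including the control, at 48 h. Start any second batch of stock early enough to be ready.

6. Measure diuron in freshly made solutions and in the old water at renewal and at the end, because actual concentrations can be well away from the calculated ones.

7. Record mortality, tissue loss, bleaching and Fv/Fm at 96 h. Filament ejection does not follow diuron exposure, so there is no need to add it as a measure of toxicity.

8. Compare the treatments with the seawater control, and fit the responses to measured concentrations.

Resolution: Enter "not applicable, no carrier used" in the template column and run the test with the groups already planned.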